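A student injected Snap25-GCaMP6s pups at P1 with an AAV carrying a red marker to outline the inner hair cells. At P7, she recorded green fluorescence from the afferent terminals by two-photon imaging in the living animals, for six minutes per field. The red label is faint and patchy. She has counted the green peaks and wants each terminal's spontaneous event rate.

A terminal supplying N photons per frame has fractional shot noise of 1/√N, so small transients vanish when indicator is scarce. The observed rate therefore equals the true rate multiplied by the fraction detected. That fraction can collapse when a neonatal virus expresses the calcium indicator weakly.

Here, the virus supplies only the red outline. The indicator comes from the Snap25-GCaMP6s transgene, which suits baseline measurements, and faint red labelling says nothing about green photon counts. She should calculate as usual: events per minute = accepted peaks ÷ 6.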